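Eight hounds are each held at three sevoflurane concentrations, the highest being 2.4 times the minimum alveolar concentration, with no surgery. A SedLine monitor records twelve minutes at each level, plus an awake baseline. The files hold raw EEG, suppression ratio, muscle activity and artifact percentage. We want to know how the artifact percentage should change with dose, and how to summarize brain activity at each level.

Start with what gets flagged. Awake dogs move, producing moderate artifact. Still dogs with continuous anesthetic EEG produce almost none. It seems to follow that deeper means cleaner, but deep anesthesia flattens the EEG, and SedLine sometimes flags flat stretches without any movement. Background noise may be responsible, although that is untested.

As simple bookkeeping, let s be the fraction of time suppressed, a the fraction of suppressed time flagged, and b the fraction of other time flagged. The total flagged fraction is:

A = a × s + b × (1 − s)

In a still dog with good electrodes, b is near zero, so A is roughly a × s. However, a is not constant. Artifact at peak suppression can average well above the awake value under sevoflurane, yet below it under isoflurane or propofol. The evidence is thin and the difference unexplained. You therefore cannot recover s from A, and low artifact cannot exclude heavy suppression.

Now delete the flagged time. The suppressed fraction of what remains is:

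s × (1 − a) / (1 − A)

This falls below s whenever a exceeds b, so routine cleaning can understate depth. The procedure follows from that.

1. Predict movement and suppression separately for each level, using a pilot recording to see whether flat EEG gets flagged.
2. Align the four exports, and plot artifact against suppression and muscle activity within each hound.
3. Read flagged stretches before deleting any. Keep nearly flat ones with little muscle activity and acceptable impedance, and check dose and blood pressure. High muscle activity suggests movement, and poor impedance suggests an electrode fault.
4. Calculate 100 × suppressed time / total time from the raw trace, and compare it with the monitor's ratio.
5. Check whether flags fade as continuous EEG returns with the electrodes untouched.
6. Summarize each hound at each level before averaging, since scatter can be wide. Report time lost per level and results with and without exclusion.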